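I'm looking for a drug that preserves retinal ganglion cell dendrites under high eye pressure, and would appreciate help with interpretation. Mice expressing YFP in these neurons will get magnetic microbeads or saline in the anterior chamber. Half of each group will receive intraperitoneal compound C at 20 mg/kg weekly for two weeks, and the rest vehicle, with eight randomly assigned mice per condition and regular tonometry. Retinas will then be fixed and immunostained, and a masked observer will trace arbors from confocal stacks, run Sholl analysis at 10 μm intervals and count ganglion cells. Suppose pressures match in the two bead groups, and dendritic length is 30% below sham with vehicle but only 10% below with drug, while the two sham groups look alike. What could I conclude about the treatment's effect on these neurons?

Let's follow one ganglion cell. Pressure rises over days, the cell comes under metabolic stress, and its dendrites begin to retract. Each weekly injection gives it a pulse of drug, and fixation then captures the accumulated structural change. The drug needn't still be present at that point, and brief handling before fixation is unlikely to alter arbor length by a fifth.

Might the cell also encounter plasma proteins and immune cells because compound C makes its vessels leak? We have no particular reason to expect substantial leakage from this brief regimen. It would also be more likely to injure dendrites than preserve them, and the drug-treated shams look normal. We would need leakage that is harmless in healthy eyes yet strongly protective under pressure, which is a poor explanation.

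Then our cell has to survive and stay fluorescent to be traced. If the drug killed the most shrunken cells, the remaining arbors would look deceptively good. Shifting the mean by 20 percentage points would take considerable selective loss, which should show in our ganglion cell counts. Loss of badly affected cells in the vehicle group would instead make us underestimate the benefit.

So, provided counts are no lower with drug, we can conclude that compound C partly preserves dendritic length in YFP-labelled ganglion cells at two weeks, reducing the deficit by about two thirds without lowering pressure or causing general overgrowth. Sholl analysis will show where branches are retained, and the counts will address survival separately. We haven't shown preserved function or an AMPK mechanism, since compound C has several targets.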